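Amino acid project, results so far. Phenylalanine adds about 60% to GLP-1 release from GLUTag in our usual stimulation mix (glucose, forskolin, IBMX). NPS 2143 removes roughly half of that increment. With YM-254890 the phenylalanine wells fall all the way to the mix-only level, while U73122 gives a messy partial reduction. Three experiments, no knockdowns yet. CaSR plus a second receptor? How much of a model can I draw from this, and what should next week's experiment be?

You can draw a probable CaSR contribution, but Gq/11 and a second receptor only earn question marks. YM-254890 suppresses forskolin/IBMX-stimulated release in GLUTag, even at 100 nM, and an overall drop of about 40% would bring your wells to the mix-only level with the phenylalanine boost intact. NPS 2143 is an allosteric inhibitor, so incomplete CaSR blockade could explain the remaining half. Leave PLC tentative, since U73122 has substantial off-target effects on calcium handling.

Next week, I'd compare your mix with 300 nM PMA, each with and without phenylalanine and 100 nM YM-254890. Confirm that the inhibitor spares PMA alone and blocks a Gq calcium response. A smaller percentage boost over the matching inhibitor control then supports Gq/11. If PMA masks the boost, try 50 mM KCl.

Alongside, run NPS 2143 at 0, 0.1, 0.3, 1, 3 and 10 µM, with a 30-minute pretreatment, fixed calcium and matched DMSO. Test it in triplicate against mix alone, mix plus phenylalanine, and mix plus enough extra calcium to give a similar increment.

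- If both increments disappear together, CaSR alone is sufficient as a model.
- If the calcium response disappears while phenylalanine plateaus at half, a second route is likely. GPR142 is a reasonable Gq-coupled candidate, although electrogenic amino acid transport could also contribute.
- If mix-only release falls, interpret those concentrations cautiously, particularly 10 µM.

If you have spare wells, try phenylalanine with Calhex 231 as a second CaSR inhibitor. Collect RNA for Casr and Gpr142 qPCR at the same time, so you know which knockdowns are worth ordering.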